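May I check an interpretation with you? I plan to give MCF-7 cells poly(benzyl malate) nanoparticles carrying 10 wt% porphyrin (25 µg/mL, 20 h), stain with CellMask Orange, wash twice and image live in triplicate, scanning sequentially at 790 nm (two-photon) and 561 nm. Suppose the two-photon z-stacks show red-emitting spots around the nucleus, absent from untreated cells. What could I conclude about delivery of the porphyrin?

Two-photon excitation at 790 nm reaches transitions near 395 nm, around the porphyrin's Soret band, and gives red emission from a thin optical section. Could the carrier be glowing instead? Its esters and isolated benzyl rings absorb in the deep ultraviolet, with no extended conjugation to give appreciable red fluorescence, so it won't rival a 10 wt% porphyrin load. Untreated cells cover autofluorescence, and CellMask shows where the cell surface lies in each stack.

You can conclude that the formulation delivered porphyrin into MCF-7 cells within 20 hours and that it accumulated around the nucleus. The spots are consistent with endosomes or lysosomes, whether the porphyrin is still particle-bound or already released.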